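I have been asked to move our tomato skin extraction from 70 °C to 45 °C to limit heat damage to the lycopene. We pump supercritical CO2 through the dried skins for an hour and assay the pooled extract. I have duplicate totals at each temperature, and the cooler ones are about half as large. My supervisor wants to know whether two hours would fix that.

The natural first move is to treat the hot yield as the available lycopene and fit a slower rate to the cool run. Half in one hour would then become three quarters in two. But cooling might also lower the plateau. If the cool run has already levelled off, I should expect nearer 0.5 × 1.1, or 55%. It could also be climbing steadily and nearly catch up. Reports go both ways, and my pooled totals cannot tell me which applies.

So I need fractions every 15 minutes for two hours at each temperature, assayed with a calibration that reaches low concentrations. I will plot cumulative lycopene per gram against F, the CO2 passed per gram, and fit Y = A × (1 − exp(−kF)), allowing each temperature its own plateau A and rate constant k.

My answer will be the one-hour yield ratio multiplied by the cool run's own growth factor from one hour to two. If that curve stalls, I will rerun its residue hot to see whether lycopene remains, then explore pressure and modifier alongside temperature.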